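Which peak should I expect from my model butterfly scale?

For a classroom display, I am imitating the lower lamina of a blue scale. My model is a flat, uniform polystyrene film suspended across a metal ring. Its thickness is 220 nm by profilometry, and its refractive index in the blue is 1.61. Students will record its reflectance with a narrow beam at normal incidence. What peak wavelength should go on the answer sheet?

Put your thickness and index straight into the ideal film equation, λ = 2nd·cosθ/(m + ½), and use the result as it stands. At normal incidence cosθ is 1, so the m = 1 maximum is 2 × 1.61 × 220/1.5, or about 472 nm. The neighboring maxima fall in the infrared and ultraviolet.

Real butterfly laminae need more care. Their measured peaks and troughs tend to lie 40–80 nm to the red of values calculated from cross sections with an index of 1.56, as if they were 20–25 nm thicker. Neither tilt nor metal coating accounts for that. Results differ between labs, so anyone using real scales should calibrate with their own paired sections and spectra.

Your sample, however, is flat, uniform polystyrene of known index, which is just what the equation describes. The scale correction is empirical and belongs to scales, so borrowing it would spoil a sound answer. Write "about 470 nm" on the sheet, and take one spectrum before class to confirm it.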